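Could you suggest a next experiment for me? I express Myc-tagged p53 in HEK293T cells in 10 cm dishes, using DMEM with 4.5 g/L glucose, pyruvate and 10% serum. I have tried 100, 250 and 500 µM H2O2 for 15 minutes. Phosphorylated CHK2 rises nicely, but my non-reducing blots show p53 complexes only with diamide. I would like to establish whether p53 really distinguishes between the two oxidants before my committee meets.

Change the culture medium before claiming selectivity. In high glucose, peroxide can activate CHK2 while leaving almost no p53 complexes, whereas low-glucose culture can bring them to roughly the diamide level. Faster NADPH-driven reduction in well-fed cells is the suspected cause. Removing pyruvate and serum by treating in PBS does not restore the bands.

1. Move cells into DMEM with 1 g/L glucose, 10% fetal bovine serum and 2 mM glutamine. Start one set several days ahead and another the night before, as the time needed is unsettled.
2. Repeat your doses in that medium, alongside your present cultures. Give each medium an untreated dish and a 200 µM diamide dish, and harvest at 15 minutes.
3. Incubate for five minutes at 37°C in PBS with 100 mM N-ethylmaleimide, then lyse with 100 mM iodoacetamide present.
4. Pull down Myc-p53 and check that any upper bands collapse with reductant.

The evidence behind this advice is slim, so your own comparison matters. Show the committee both media, labeled with their glucose concentrations.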